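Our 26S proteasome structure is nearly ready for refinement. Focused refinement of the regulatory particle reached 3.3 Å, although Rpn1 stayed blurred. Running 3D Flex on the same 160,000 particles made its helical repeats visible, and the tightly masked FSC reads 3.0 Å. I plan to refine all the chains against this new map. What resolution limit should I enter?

Choose the map before the limit. Your 3.0 Å figure excludes the solvent, where noise overfitted by the shared deformation model may sit. Plot each reconstruction's unmasked FSC to Nyquist, using unfiltered halves.

Should only the flexible curve level off above zero or rebound, distrust detail from that point onward. Fit Rpn1 with distance restraints into that map, filtered to its local resolution and comfortably coarser than the suspect range. Then refine all chains against the 3.3 Å focused map, retaining reference restraints. Should the curve stay near zero after falling, keep your new map and let local resolution set the limit.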